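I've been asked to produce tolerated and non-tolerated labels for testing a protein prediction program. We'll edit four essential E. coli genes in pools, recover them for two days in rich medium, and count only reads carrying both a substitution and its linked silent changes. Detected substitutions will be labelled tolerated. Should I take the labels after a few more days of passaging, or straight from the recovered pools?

The obvious worry is sequencing errors posing as survivors, but requiring the linked silent changes largely deals with that.

What bothers me more is awarding a pass before the hard part of the test. Things can look normal until they meet the demand that exposes their defect. In Arabidopsis repair mutants, chromosomes can seem intact through the first meiotic division, probably held together by cohesion, and fragment in the second. Whoever scores early sees repair that hasn't happened.

My early stage is the recovered pool, and the demand is repeated division using the edited enzyme. Defective variants can last through recovery, probably because cells have enzyme capacity to spare, and they disappear on a different schedule for each gene. I'd label some of them tolerated, penalise the program for correctly calling them damaging, and make it look worst on whichever gene clears slowest.

So I'll passage. After an overnight expansion, I'll run three cultures per library, holding OD600 at or below 0.5 and transferring about 1,000 edited cells per variant, allowing for the unedited majority. I'll count generations by summing log2(final OD/starting OD), and sequence at 0, 5, 10 and 15. The labels will come from one endpoint at which losses have plateaued for all four genes, later than 15 if need be.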